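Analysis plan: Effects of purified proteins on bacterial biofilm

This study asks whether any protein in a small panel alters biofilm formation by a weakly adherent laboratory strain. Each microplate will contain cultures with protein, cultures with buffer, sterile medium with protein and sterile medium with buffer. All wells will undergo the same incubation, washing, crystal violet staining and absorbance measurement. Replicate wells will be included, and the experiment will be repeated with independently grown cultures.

The customary first move would be to correct each treated culture with its matching sterile protein wells. We will not do so by default. A protein can cause heavier staining without bacteria than with them, so this correction may remove signal that belongs to the biofilm and produce spurious inhibition. It is not known how widespread this behaviour is, and each protein will be assessed individually.

Replicate wells will be averaged within plates to give Cp and Cb for protein and buffer cultures, and Sp and Sb for the corresponding sterile wells. All four will be displayed before any correction.

The primary analysis will apply one blank to both cultures, giving Cp − Sb and Cb − Sb. Their difference, D = Cp − Cb, will be tested against zero across independent experiments and presented with a confidence interval. Interference, I = Sp − Sb, will be a separately reported control outcome.

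Two checks will precede interpretation. Cb must clearly exceed Sb, or there is insufficient biofilm to reveal inhibition. We will also compare Sp with Cp. Where Sp is clearly greater, it cannot be the culture's background, and we will neither subtract it nor truncate negative values. A smaller Sp will not count as proof of additivity.

As a sensitivity analysis, we will give the range D − I to D. This brackets the effect, apart from sampling error, provided that between none and all of the interference persists in cultures. Where I is negligible relative to the effect of interest, blank choice is immaterial. Separate blanks will be acceptable where background is shown to be equal with and without cells.

We will report D near zero as no detectable change in staining. A clearly negative D will be reported as a reduction that extra dye retention cannot explain. A positive D smaller than I will be flagged as possibly artefactual. Unresolved cases will proceed to microscopy or viable counts of attached cells.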